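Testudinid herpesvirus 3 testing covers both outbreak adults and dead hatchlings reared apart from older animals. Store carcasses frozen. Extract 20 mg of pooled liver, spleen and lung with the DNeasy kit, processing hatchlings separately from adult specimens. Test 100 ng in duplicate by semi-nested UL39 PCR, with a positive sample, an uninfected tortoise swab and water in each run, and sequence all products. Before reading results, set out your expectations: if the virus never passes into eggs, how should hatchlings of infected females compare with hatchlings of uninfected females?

Let's follow a hatchling from egg to tube and ask where viral DNA could come from if none entered the egg. The first surface is the shell, which passes through the mother's cloaca and could pick up virus. That would favour positives among infected females' offspring. However, an enveloped virus would have to stay infectious through roughly two months or more of warm incubation, then infect the hatchling and reach its internal organs. That is possible but unlikely to be common, and rearing apart removes the main route, contact with shedding adults.

Next come the freezer, instruments, columns and PCR tubes. Semi-nested PCR can detect tiny amounts of stray DNA, and sequencing would not distinguish carried-over viral DNA from infection. But we are sampling internal organs and processing hatchlings separately from adults, which removes the strongest source during extraction. Recurrent amplicon contamination should also appear in the water or negative swab, while sporadic events should give discordant duplicates. Neither should favour one maternal group, and sequencing will expose any off-target tortoise product.

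Could our handling instead hide infection? Freezing ruptures cells but preserves DNA well. Liver and spleen are rich in DNA and haem, and 20 mg is a generous load for spleen alone, but it is reasonable for a mixed pool. Column washing removes most inhibitors, and 100 ng is an ordinary PCR input. Badly decomposed carcasses could lose sensitivity, but nothing here suggests a general failure.

So if the virus never passes into eggs, we expect both groups of hatchlings to be PCR-negative, with no excess among those from infected females, while the positive control amplifies and both negatives stay blank. Reproducible, sequence-confirmed positives concentrated in infected females' offspring would go against that expectation and support egg-associated transmission.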